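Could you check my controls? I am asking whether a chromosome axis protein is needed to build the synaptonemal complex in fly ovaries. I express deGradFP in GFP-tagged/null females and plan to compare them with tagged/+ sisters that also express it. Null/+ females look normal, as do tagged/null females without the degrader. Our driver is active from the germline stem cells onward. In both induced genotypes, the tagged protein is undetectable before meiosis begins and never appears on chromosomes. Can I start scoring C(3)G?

Your tagged protein is gone before there is any structure for it to join. The tagged/+ sisters therefore build their axes from wild-type protein that stays intact, just as null/+ females do, and they are a reasonable negative control.

Such sisters become misleading when destruction begins after assembly. Tagged subunits are then removed from a finished structure, which can weaken it even though one gene copy would have been enough to build it. In that design, they count as a partial-loss group. Your timing excludes that route.

Go ahead with the planned comparison. Dissect age-matched sisters, stain them together, and score C(3)G threads blind at matched stages in about 30 ovarioles per genotype. Normal threads in the tagged/+ sisters will also argue against degrader toxicity. Describe any defect as a requirement for assembly, since this experiment cannot establish a role in maintenance.

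Reports on induced heterozygotes are mixed, so confirm while scoring that yours resemble your null/+ preparations. Revisit the controls if you move to a later driver.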